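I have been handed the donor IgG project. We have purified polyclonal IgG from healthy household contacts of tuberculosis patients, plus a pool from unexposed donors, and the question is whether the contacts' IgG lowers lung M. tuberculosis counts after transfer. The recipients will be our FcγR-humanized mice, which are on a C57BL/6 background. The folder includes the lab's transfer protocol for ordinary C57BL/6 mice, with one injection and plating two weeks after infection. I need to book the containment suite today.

The usual move would be to copy the two-week date, but a shared background does not guarantee the same early burden. Untreated humanized mice can run low then, drawing level around four weeks, so my controls might leave little room to show a reduction. I will book day 21 and add a second injection on day 10 to keep IgG levels up. Anti-human antibodies should not climb until weeks four to five. This timing is thinly supported, so I will ask for spare untreated mice of both strains to compare at two, three and four weeks.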